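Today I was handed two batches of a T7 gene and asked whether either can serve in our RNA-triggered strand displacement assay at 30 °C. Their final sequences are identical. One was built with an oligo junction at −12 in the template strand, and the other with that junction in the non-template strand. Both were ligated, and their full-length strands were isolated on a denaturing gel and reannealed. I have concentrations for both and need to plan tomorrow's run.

The usual approach is to treat identical sequences as equivalent, and its flaw is that a sequence says nothing about breaks in the backbone. That matters in unligated T7 promoters joined at −12. There, a template nick leaves performance near normal, but a non-template nick makes RNA-driven responses take roughly twice as long.

These batches were ligated, though, and only full-length strands were recovered under denaturing conditions. Unjoined pieces were left behind in the gel. Both promoters are therefore continuous on both strands, and the former position of the junction gives me no reason to prefer either one. The usual approach is right here.

I will dilute them to the same concentration, use a common reaction mix, and run our normal batch check with a no-DNA control. I will allow the same recording time for each and compare onset and half-response times. If they agree within replicate scatter, either can be used. If they differ, I will look at concentration, reannealing and carryover from purification.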